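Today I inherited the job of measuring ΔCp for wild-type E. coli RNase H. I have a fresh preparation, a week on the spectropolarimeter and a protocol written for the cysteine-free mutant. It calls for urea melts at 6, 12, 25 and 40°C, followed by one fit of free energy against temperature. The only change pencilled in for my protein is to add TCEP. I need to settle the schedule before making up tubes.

I can't borrow those temperatures. In the wild type, one cysteine is responsible for apparent ΔG holding roughly level below 15°C, reductant notwithstanding. Half my points would sit on that shelf, making the curve too shallow and ΔCp too small. The mutant protocol never had to allow for this.

I'll therefore put my main duplicates at 15, 24, 33, 41 and 48°C, watching for aggregation and lost native baselines at the top. Spare protein can go to 6 and 12°C, equilibrated overnight and treated as tests.

I'll fit the main set in kelvin to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where Ts is the most stable temperature and ΔHs its unfolding enthalpy. If the test points exceed the extrapolation by more than replicate and prediction error, they stay out and I'll say so. I also want to see ΔCp stop rising as I move the cutoff upward, because bootstrapped errors won't expose this bias.

The mechanism hasn't been established, so I mustn't describe the shelf as real extra stability.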